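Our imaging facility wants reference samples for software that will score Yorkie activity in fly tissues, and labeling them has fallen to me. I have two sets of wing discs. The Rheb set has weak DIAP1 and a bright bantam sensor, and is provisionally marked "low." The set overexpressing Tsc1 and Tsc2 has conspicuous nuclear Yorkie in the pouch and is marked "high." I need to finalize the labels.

Normally I'd accept two agreeing targets or a nuclear shift, but with TOR altered, that could get both labels wrong. Rheb can depress DIAP1 and bantam while Yorkie keeps working, perhaps through a response that strips away protection against apoptosis. Suppressing TOR leaves Yorkie more nuclear and less phosphorylated, yet less bound to targets. My "low" might be normal and my "high" might be low.

Here is what the labels need.

1. Above all, I need fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter in both backgrounds, plus Yorkie knockdown to show that a decline is visible. Flat ex-lacZ at 25°C won't reassure me, since it may take stronger GAL4 induction at 29°C to register TOR inhibition.

2. I'll put DIAP1 staining next to the diap1 reporter. If only protein drops, the regulation probably bypasses Yorkie.

3. Nuclear signal and phospho-S168 become annotations, interpreted against transcription.

4. Disputed sets go to chromatin immunoprecipitation for enhancer occupancy. That means 150–200 discs per genotype, with IgG, unrelated-locus and Yorkie-knockdown controls. Baseline diap1 enrichment should be merely two- to threefold, and strong inhibition may remove about half. Inducing inhibition across grown discs 8–10 hours before dissection should provide enough material.

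5. The Rheb set needs active caspase staining, because death can disguise overgrowth. I'll check by supplying DIAP1 or bantam at doses that don't enlarge discs alone. Together they may roughly double Rheb disc size.

A set earns "low" through falling reporters, preferably backed by reduced occupancy and steady unrelated genes. Meanwhile, the Rheb label reads "DIAP1 and bantam reduced, probably independently of Yorkie." Support for that is thin and the mechanism unknown, and I won't extend the nuclear pattern beyond the pouch. Direct Hippo pathway manipulations would make safer reference samples, so I'll request those too.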